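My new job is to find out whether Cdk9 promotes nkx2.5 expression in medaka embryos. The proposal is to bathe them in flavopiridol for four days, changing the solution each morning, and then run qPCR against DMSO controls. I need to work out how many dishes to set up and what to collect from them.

If I rush to a day-four fold change, I could get the sign backwards. In zebrafish larvae, gata4 goes from reduced to elevated under daily flavopiridol, and polymerase II Ser2 phosphorylation is normal again within three days. I don't know whether medaka do this, so they need their own check.

Could I just add a final blot? No, because MCL1 mRNA rebounds in seliciclib-treated colon cancer cells while phospho-Ser2 is still down.

So I need drug and DMSO dishes for about three hours as well as day four. Each collection must supply RNA and protein, for phospho-Ser2 and total polymerase. I'll also verify that my reference RNA holds steady, since housekeeping transcripts can drop.

If phosphorylation never falls, I must sort out dosing first. If it stays equally low and the nkx2.5 change persists, day four is usable. Otherwise, day four describes prolonged exposure, and my best bet for direction is the earliest demonstrably inhibited sample. Naming Cdk9 will take a measured knockdown, because flavopiridol hits other kinases. I'll double the dishes.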